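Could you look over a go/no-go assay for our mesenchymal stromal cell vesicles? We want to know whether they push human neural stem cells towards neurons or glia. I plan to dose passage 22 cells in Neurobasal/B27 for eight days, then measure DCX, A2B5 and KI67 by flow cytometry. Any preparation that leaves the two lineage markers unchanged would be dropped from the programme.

Test the recipient cultures before letting them reject a preparation. With serum-free monocyte-conditioned medium, one human embryonic stem cell-derived neural line raises DCX and A2B5 in KnockOut DMEM/F-12/B27 but not in Neurobasal/B27, although KI67 declines in both. Its A2B5 response is also missing at passages 20–30, when DCX still rises. Vesicles may behave differently, but your design uses both of those unfavourable conditions.

Thaw cells below passage 10 and divide one plate between the two bases, each with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic. In each half, include vesicles, a mock preparation from cell-free medium and a known differentiation inducer. Renew 80% of the medium on day 4, maintaining the doses. On day 8, add counting beads so that you can distinguish more positive cells from fewer negative ones.

If either base reveals a response, screen in it with the young cells and state any dependence on the medium. Drop a preparation only when it passes your quality checks and stays flat in both bases while the inducer works.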